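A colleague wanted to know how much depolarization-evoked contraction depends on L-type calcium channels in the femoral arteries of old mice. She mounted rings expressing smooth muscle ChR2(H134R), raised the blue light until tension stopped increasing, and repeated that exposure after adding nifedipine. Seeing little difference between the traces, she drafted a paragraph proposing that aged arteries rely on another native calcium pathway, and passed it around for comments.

The traces cannot yet support this interpretation, because young arteries would be expected to behave similarly. Nifedipine mainly moves the light-response curve toward higher intensities, roughly tenfold in aorta, while leaving its top almost unchanged. By turning the light up to saturation, she chose the region least sensitive to the drug. Her alternative pathway may simply be calcium passing through ChR2, although that mechanism is inferred rather than directly established.

She should obtain full curves with and without 1 µM nifedipine in both young and old vessels, checking the blocker against KCl. Intensities should run from 0.01 to about 7 mW/mm² at the tissue, concentrated below 0.2, with seven minutes for each plateau.

Plotting 1 − (tension with nifedipine)/(control tension) will show where block is essentially complete, around 95%. Further work belongs within that dim range, determined separately for each group because opsin expression may differ. Exposures above 0.1 mW/mm² additionally require ruling out cell alkalinization. A native pathway becomes worth pursuing if nifedipine resistance persists in dim light and also appears with KCl.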